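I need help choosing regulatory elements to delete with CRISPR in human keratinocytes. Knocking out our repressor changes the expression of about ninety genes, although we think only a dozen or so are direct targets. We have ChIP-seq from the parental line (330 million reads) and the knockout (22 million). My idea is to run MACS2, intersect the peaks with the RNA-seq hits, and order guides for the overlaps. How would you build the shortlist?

Your shortlist depends most on the peak calls. At fifteen times the control's depth, the complete ChIP library could give about half the peaks that smaller random samples give, despite MACS2's scaling. You would then misclassify direct targets as indirect.

Start by drawing five samples of about 26 million reads, with duplicates still present (`samtools view -b -s 1.08`, then 2.08 and onward). Call them, and the complete library, against the knockout at q = 0.05. The loss is documented for just one factor with an early MACS2, so let this comparison guide you. If the complete library finds fewer peaks, work from the samples.

To look for overlooked elements, rerun the samples with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Keep peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairings. If these differ from the default sample calls, vary the depth and seek a stable set.

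Only then intersect with your expression hits. Inspect tracks at the remaining genes, flagging weak sites separately, and confirm candidates by ChIP-qPCR against the knockout before ordering guides.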